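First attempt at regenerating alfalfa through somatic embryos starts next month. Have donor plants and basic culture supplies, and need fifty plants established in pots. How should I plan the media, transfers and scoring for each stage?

Use a known embryogenic genotype such as Regen-SY if you can, because most alfalfa plants regenerate poorly. If your donors are untested, screen twenty or more alongside it. Allow about five months, and start 150 explants across two batches.

Disinfect young petioles in 70% ethanol for 30 seconds and 1% hypochlorite for ten minutes, then rinse three times. Plate 8 mm pieces on B5h with 1 mg/L 2,4-D, 0.1 mg/L kinetin, 30 g/L sucrose and 8 g/L agar, at pH 5.7. Keep them at 25°C with 16-hour days. After three to four weeks, score contamination and callusing by donor.

Transfer to hormone-free BOi2Y or B5h for three to four weeks and count embryos per explant. Move well-formed cotyledonary embryos singly to half-strength MS with 15 g/L sucrose, subculturing every three weeks. Count conversion only when both a root and a trifoliate leaf appear. If it is poor, add two weeks of maturation on 50 g/L sucrose, with 10 µM ABA in the final week.

Pot plantlets with branched roots, washing off the agar and opening their covers gradually over two weeks. Score survival at one month. Aim for 250 embryos and 75 potted plants to leave a margin for fifty, and keep cuttings of your best donor for future runs.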